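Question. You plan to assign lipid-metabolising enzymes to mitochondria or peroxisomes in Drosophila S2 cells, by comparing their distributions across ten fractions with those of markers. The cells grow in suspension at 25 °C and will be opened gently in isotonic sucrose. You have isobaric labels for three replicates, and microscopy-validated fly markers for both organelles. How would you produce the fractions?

Model answer. Sparse annotation is the usual concern outside mammals, but the validated markers dispose of it.

The assignment depends on two kinds of particle behaving differently, and a separation reveals differences only in the property it sorts. Equilibrium banding reports density alone. Pelleting rate also depends on diameter squared, so even impure pellets can give distinct profiles.

Mitochondria range to larger sizes than peroxisomes. A gradient would ignore this, and if the two banded together, the enzymes would be left unassigned or wrongly placed in both.

After gentle lysis, finely stepped differential centrifugation can distinguish these organelles clearly, probably through size. In one human line it does so better than 8–18% iodixanol, but laboratories' results are mixed, and in fly cells this is only a suspicion. I would therefore run a pilot, clearing unbroken cells at 200 × g, collecting nine pellets at forces rising to about 120,000 × g, and keeping the supernatant. After normalising each profile to sum to one, I would adopt the scheme if the two marker sets lay clearly apart, and peroxisomes also differed from endoplasmic reticulum.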